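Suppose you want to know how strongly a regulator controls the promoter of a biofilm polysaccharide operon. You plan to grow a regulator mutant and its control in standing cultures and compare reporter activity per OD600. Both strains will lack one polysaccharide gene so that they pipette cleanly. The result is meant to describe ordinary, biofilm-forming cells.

A quick ratio could misdescribe intact cells, despite the shared deletion. In static, calcium-supplemented *Vibrio fischeri* ES114, losing litR roughly doubles sypA reporter activity without sypQ, but barely raises it with sypQ. Other systems need their own comparison.

1. Grow both pairs, deleted and intact, together under your phenotype's conditions, because sharing a deletion need not cancel it.
2. Compare replicate mutant-to-control ratios, including films and clumps, since both pairs could be misread.
3. If they disagree, report both, because stickiness might distort the intact reading. Prefer that value once recovery, lysis and normalisation are verified.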